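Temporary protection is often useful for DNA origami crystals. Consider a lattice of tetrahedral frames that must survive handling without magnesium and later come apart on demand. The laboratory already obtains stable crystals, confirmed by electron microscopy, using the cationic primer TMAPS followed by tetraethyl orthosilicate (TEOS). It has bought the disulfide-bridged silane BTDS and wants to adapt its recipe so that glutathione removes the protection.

The usual approach is to blend BTDS with a little TEOS, but a coating need not reflect its feed. Even with five BTDS molecules per TEOS molecule, it can resist glutathione. The likely explanation is that TEOS forms an uncleavable network before much of the bulkier silane is incorporated.

Omit TEOS, and compensate with a generous BTDS dose. To 40 µL of crystals at 30 nM monomers, add 0.75 µL of TMAPS diluted 1:9 in methanol, and shake at 4°C for 30 minutes. Introduce about 1.9 µL of neat BTDS, bring to room temperature in steps over roughly eight hours, and shake overnight. Increase dose and time if protection is inadequate.

To verify the result, hold portions for three hours with or without fresh 10 mM glutathione. Wash, transfer to magnesium-free Tris-acetate-EDTA for at least three hours, and image beside bare and TEOS-coated controls. Only bare and reduced BTDS crystals should collapse, although some silica may remain.

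Evidence against blends is limited, and laboratories report mixed outcomes. Put any proposed blend through this same test.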